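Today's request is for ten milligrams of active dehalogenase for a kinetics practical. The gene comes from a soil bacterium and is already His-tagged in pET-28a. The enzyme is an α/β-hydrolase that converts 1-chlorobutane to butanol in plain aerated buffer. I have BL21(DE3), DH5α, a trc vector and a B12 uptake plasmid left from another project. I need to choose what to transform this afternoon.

The word dehalogenase makes me pause over the host. Reductive dehalogenases that carry cobalamin and two [4Fe-4S] clusters can show very little activity after T7 expression in BL21(DE3). For one of those, with these stocks, I would start with trc in DH5α and add a high-copy uptake plasmid.

This enzyme, though, is a hydrolase. It replaces chloride with a hydroxyl group using its own active-site residues and water. There is no cobalamin to import and no cluster to assemble, so I have no reason to reclone it or exclude oxygen.

I will transform the existing construct into BL21(DE3) and grow it in LB with kanamycin. At an OD600 near 0.6, I will add 0.5 mM IPTG and leave it shaking overnight at 20 °C. Then I will check the soluble fraction on a gel, purify on nickel resin, and exchange into a chloride-free buffer. Measuring chloride release against a no-enzyme blank will confirm that it works. The B12 plasmid can stay in the freezer.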